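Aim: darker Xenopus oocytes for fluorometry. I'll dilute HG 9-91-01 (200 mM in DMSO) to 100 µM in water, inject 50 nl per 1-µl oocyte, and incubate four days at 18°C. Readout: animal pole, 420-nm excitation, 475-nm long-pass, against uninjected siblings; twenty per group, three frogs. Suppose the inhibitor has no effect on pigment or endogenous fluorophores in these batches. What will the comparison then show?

What reaches my detector is emission beyond 475 nm, mainly from flavins and yolk, attenuated by cortical melanin on the way in and out. If pigment and endogenous fluorophores are unchanged, a difference needs something else that emits or blocks light.

Could the compound do that itself? I am injecting 5 pmol, or about 3 ng, giving roughly 5 µM in the oocyte. It is aromatic, but I would expect it to absorb mainly in the ultraviolet. Even granting it a generous extinction coefficient of 10,000 per molar per centimetre at 420 nm, absorbance over 100 µm would be only about 0.0005, so it cannot appreciably darken the cell. To brighten it, it would need to be a reasonably good visible fluorophore, competing with abundant yolk from behind the same pigment screen. That seems unlikely. Some could precipitate on dilution into water, but a few nanograms would add negligible scattering to a cell packed with yolk platelets.

Then I wonder about the uninjected controls, which receive neither solvent nor a needle. The 2,000-fold dilution leaves 0.05% DMSO, which falls to about 0.0025% in the oocyte, far too little to plausibly alter its optics. The added volume is a routine 5%, with four days for recovery. A puncture can leave a small pigment mark, but it would have to occupy a substantial part of my field, or injection would have to leave many cells mottled and unhealthy, to move the group mean. I don't expect either with ordinary injections.

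So, under this supposition, I expect injected and uninjected oocytes to show essentially the same animal-pole fluorescence, with overlapping distributions and a ratio near one within each frog, even if baselines differ between frogs. Nothing in the procedure is likely to produce convincing false darkening.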